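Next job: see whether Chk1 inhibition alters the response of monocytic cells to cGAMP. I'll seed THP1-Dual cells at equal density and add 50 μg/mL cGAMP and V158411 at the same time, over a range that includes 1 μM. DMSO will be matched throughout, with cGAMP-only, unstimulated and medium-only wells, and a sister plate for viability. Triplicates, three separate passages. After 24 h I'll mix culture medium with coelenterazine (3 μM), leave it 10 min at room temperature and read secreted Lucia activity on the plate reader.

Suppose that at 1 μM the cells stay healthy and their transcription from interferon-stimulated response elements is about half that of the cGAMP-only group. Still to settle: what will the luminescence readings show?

The 10 min wait stands out, because Lucia gives a flash-type signal with coelenterazine and will have faded from its peak by then. That matters for the comparison only if wells decay by substantially different fractions. They share the same medium, substrate and delay, so light should remain roughly proportional to enzyme, and a few seconds' difference in timing matters much less at 10 min than just after mixing. Stimulated THP1-Dual cells normally secrete enough Lucia to leave a good signal.

The medium holds reporter accumulated over 24 h. Since inhibitor and cGAMP go in together, there is no head start of uninhibited induction to mask the effect, and healthy cells seeded equally should give a fair comparison.

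I expect the 1 μM wells to read about half the cGAMP-only value after subtracting the medium-only blank. Unstimulated wells should be low, and medium-only wells lowest. I'll normalise to cGAMP-only within each passage and report the three passages as the replicates, showing roughly 50% suppression of the reporter response with viability preserved.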